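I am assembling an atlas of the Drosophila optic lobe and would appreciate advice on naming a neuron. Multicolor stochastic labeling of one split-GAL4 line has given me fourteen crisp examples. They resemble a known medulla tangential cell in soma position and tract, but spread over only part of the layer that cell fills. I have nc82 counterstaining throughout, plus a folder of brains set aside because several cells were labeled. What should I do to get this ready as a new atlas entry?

The customary move is to name a type once its shape turns up repeatedly. Here all the repetitions share a driver, which could be cutting short the familiar tangential cell. Sharp images cannot demonstrate normal development, and the line's complete expression pattern has the same weakness.

Start by expressing each arbor's width as a fraction of the layer, and locate its edges against nc82. Scattered endpoints that ignore anatomical borders are a warning, though uniform ones prove little.

Next, open that folder. Compare any recognizable types with their appearance in other stocks. Several types falling short only in yours would point to the stock.

The decisive step is to seek your neuron with a driver sharing neither hemidriver, keeping reporter and staining unchanged, or in a connectome from another genotype. Recognize it by soma, tract and other branches. Accept the restricted shape if it appears there too. If the matching cell fills the layer, record the full extent.

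Until then, write "putative, fourteen cells, one line," and do not name a type on shortness alone. Evidence for such truncation is slim, and toxicity is only a suspected cause.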